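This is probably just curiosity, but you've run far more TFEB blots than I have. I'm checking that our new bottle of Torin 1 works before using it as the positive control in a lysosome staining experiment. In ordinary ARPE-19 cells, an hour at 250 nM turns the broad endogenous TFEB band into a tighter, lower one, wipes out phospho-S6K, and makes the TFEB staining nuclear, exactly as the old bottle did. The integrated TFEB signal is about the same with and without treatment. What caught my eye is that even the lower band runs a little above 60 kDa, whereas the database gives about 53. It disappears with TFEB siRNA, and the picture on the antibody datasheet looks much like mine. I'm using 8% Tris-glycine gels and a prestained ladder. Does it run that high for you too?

A little above 60 kDa is normal for endogenous TFEB, which is commonly reported at roughly 60 to 70 kDa. The database value is just the mass of the unmodified chain. TFEB has long disordered regions with proline-rich and acidic stretches, and proteins like that often migrate slowly in SDS gels. Prestained markers can also be off by several kDa, depending on the gel system.

Torin removes the extra shift caused by mTOR-dependent phosphorylation, so the band tightens and drops, but there's no reason for it to reach 53 kDa. The unchanged integrated signal fits the same amount of protein collapsing into fewer forms, and your siRNA result establishes its identity.

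With phospho-S6K gone and TFEB nuclear, the new bottle is working, so go ahead with the staining. Just allow longer if you want an increase in lysosomes, since that lags nuclear entry by several hours or more.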